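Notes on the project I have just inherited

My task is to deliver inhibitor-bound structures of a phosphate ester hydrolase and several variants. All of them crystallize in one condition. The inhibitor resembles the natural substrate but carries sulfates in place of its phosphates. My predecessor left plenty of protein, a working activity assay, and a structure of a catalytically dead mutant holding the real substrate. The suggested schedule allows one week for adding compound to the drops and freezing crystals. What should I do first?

What I lack is any evidence that the inhibitor binds at the growth pH. The mutant structure speaks only for the substrate, and the activity optimum speaks only for catalysis. An analogue with this much charge can become about a hundred times weaker across 2.5 pH units, so I could spend the week freezing empty crystals. I'll work in this order.

1. I'll determine IC50 at several pH values, beginning at the growth pH and continuing well beyond the activity optimum, with substrate concentration fixed. This measurement matters most, because it sets the soaking condition.

2. I'll measure Km at those values too. Provided inhibition is competitive, Ki = IC50/(1 + [S]/Km), where [S] is the substrate concentration. Occupancy at ligand concentration [L] is then at best about [L]/([L] + Ki), since salts and crystal contacts can reduce it. Tight binding under growth conditions would mean no shift is needed.

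3. I'll keep the growth recipe and transfer finished crystals to the most inhibitory pH they survive. The receiving solution will be freshly made, with precipitant and roughly 0.6 M of a suitable buffer, so neither the compound nor stray mother liquor can drag the pH away.

4. I'll bring the inhibitor close to its solubility limit in that solution, warming the stock gently if necessary, and begin with soaks of 10–25 minutes.

5. I'll carry the same buffer, pH and inhibitor concentration into the cryoprotectant. Returning to reservoir solution could undo the soak. If resolution drops, I'll cut the time or approach the target pH gradually.

6. I'll inspect omit maps for the full molecule and orient it by a distinctive substituent. One tetrahedral blob probably means free phosphate or sulfate. An empty site sends me back to pH before longer soaks or cocrystallization.

The support for this approach is slim, and salts left behind during transfer may explain part of any gain. Assaying with and without the crystallization salt will help me check that.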